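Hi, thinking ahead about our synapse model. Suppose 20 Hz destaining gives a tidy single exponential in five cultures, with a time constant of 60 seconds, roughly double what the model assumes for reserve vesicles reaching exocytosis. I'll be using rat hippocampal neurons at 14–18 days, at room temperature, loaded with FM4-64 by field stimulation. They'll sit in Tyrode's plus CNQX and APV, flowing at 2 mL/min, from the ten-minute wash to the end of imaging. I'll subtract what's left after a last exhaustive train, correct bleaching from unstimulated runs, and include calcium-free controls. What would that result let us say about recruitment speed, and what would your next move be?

The model's number describes reserve vesicles reaching exocytosis, whereas the 60 seconds would describe dye leaving a bouton. What lies between those two events, and could it account for a factor of two?

Several possibilities are already covered. Continuous flow limits the accumulation of released dye in the bath, CNQX and APV suppress recurrent activity, and the unstimulated and calcium-free runs address bleaching and loss unrelated to evoked release. Subtracting the final residue removes staining that cannot be released.

None of these establishes that a vesicle loses all its dye when it fuses. FM4-64 has to leave the membrane and escape the cleft, and dye that is retrieved first must wait for another round of fusion. A delay of a few seconds alone would hardly turn 30 seconds into 60, but incomplete loss could, although labs differ on whether fusing vesicles retain appreciable dye. In a simple recycling picture, vesicles that fuse at the model's rate and shed half their dye each time would destain about half as fast. Flow cannot remove dye that has been taken back inside.

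Would the tidy exponential argue against this? It would not, because a constant fractional loss per round can also look exponential, and five cultures would reproduce the same bias. Retention is only a risk here, but it predicts the same curve as slow recruitment. Room temperature could also slow cycling, which matters if the model's value represents body temperature.

The result would therefore show that releasable dye leaves with a 60-second time constant under these conditions, without showing that recruitment is twice as slow as assumed.

I would leave the parameter alone and measure vGlut1-pHluorin with bafilomycin in sister cultures at 20 Hz, which reports each vesicle's first fusion without needing dye to escape. Run it at room temperature, and also at the model's temperature if that differs. If the rise after the initial burst is near 30 seconds at the model's temperature, keep the parameter. If it stays near 60, slow the model's effective supply rate, recognising that this includes priming as well as recruitment.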